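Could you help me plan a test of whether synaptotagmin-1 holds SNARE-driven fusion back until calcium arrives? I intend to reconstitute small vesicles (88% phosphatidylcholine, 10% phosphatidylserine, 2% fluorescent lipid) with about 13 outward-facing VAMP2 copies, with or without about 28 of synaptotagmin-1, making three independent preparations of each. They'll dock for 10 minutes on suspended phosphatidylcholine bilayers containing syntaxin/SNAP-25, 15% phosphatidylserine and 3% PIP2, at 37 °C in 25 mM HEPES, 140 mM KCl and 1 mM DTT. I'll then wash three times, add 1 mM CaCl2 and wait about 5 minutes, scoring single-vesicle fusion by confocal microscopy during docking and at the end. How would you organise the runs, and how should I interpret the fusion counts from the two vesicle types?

Let's draw three fates for a docked vesicle: it fuses, stays put or leaves. Thirteen outward-facing VAMP2 copies are enough for rapid fusion at 37 °C. With about two synaptotagmins per VAMP2, and phosphatidylserine and PIP2 in the target bilayer, we have reasonable conditions for restraining those few SNAREs.

Could stray calcium release the clamp early? Without a chelator we might have roughly a few micromolar, whereas strong activation on membranes like these generally takes around ten or more. Clean buffer should give us modest leak at worst, well separated from the response to 1 mM.

Could spots disappear during the five-minute wait through detachment or bleaching? Either would have to remove much of the population to mimic triggering. That is unlikely for brightly labelled vesicles that survived three washes, particularly as calcium strengthens synaptotagmin's membrane binding. A buffer-only addition will measure the background loss.

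We can run the plan as three paired sets, using a fresh bilayer for each run, matching vesicle concentrations and alternating the order. Because synaptotagmin also increases docking, we express early fusion per docked vesicle, then count the same fields after washing and after calcium or buffer. We should expect most VAMP2-only vesicles to fuse soon after docking, leaving few to respond to calcium, so their low final count reflects prior fusion. Most synaptotagmin vesicles should instead remain docked and unfused, then fuse after calcium. Reduced early fusion together with that release supports a calcium-sensitive clamp. Equal early fusion followed by a calcium boost would show stimulation alone, while arrest without release would leave inactive vesicles as an explanation. The five-minute endpoint tells us how much of the pool is released, though not how quickly.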